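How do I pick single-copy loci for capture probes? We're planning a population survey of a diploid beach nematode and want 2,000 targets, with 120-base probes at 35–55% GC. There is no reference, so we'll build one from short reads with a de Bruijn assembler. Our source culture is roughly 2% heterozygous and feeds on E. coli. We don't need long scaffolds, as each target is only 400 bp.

You'll be judging uniqueness in a reconstruction, and yours starts from two unequal copies of everything. Unmerged copies make a unique item look repeated, while overmerging makes repeated items look unique.

For you, alleles that probably end up on different contigs would make good, variable loci fail a uniqueness search. Collapsed paralogs would sail through and give false heterozygotes in the survey. So assembly quality matters even for short targets.

When a heterozygous assembly falls apart, which can take just one parameter nudge, it can pick up around 50% in redundant length while omitting real loci. Much of the surplus is in pieces of 200–1,000 bp, but discarding those repairs nothing.

Get genome size and heterozygosity from the raw k-mers, and assemble at several adjacent settings. Map the reads back, remove duplicates, call SNPs, and keep a contiguous assembly that fits the estimates. Then examine the region around each candidate. Roughly half the expected depth with few SNPs suggests a split locus, while excess depth with dense SNPs suggests collapse. Order probes from regions where both measures are near expectation.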